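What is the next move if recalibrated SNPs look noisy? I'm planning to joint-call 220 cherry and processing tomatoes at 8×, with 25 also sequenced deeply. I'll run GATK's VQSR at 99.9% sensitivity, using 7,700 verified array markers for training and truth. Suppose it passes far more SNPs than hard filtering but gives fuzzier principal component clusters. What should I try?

Look at how your positive examples were chosen. They were accepted for being real, whatever their quality in the data being filtered. Badly measured positives probably teach a model that faults are normal, and demanding almost complete recovery pushes its threshold down to meet them.

In your run, these would be array SNPs with poor mapping or strand bias in your reads. The artifacts admitted alongside them could make distinct groups seem to overlap. A stricter tranche alone would leave them in training.

First, hard-filter the markers on your own annotations. Extract their raw records, discard those with QD < 2, FS > 60, MQ < 40 or SOR > 3, and rerun VQSR on the raw callset with the rest as both training and truth. Set aside SNPs common to all three filtering methods. Those remaining from the new run should better reproduce the clusters from your deep samples. If they still look noisy, tighten the tranche.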